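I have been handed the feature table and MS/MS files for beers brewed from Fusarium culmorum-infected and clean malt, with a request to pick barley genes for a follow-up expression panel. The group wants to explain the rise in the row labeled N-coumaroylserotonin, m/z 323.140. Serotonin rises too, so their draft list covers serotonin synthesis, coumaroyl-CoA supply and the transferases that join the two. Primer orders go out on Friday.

An amide's mass cannot tell me which half carries an oxygen. In such beer, this feature gives cinnamoyl at 131.050 rather than coumaroyl at 147.044, despite tracking serotonin and resembling coumaroylserotonin's spectrum. That puts the oxygen on the amine, so genes for coumaroyl supply could be the wrong targets.

This may vary between malts, so I will read our acyl ion and spike in coumaroylserotonin before ordering. If I see 131.050, a 192.090 loss and separate peaks, I will plan around a putative oxygenated cinnamoyl-serotonin derivative, leaving the oxygen positions open.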